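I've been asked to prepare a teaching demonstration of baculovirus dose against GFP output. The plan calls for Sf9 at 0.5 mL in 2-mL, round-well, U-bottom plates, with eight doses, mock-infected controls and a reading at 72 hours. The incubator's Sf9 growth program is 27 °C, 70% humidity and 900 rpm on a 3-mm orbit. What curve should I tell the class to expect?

Before sketching anything, I notice that the treatment changes the size of the things being stirred, while the stirring stays fixed. A wider particle sinks disproportionately faster. So wherever a treatment causes swelling, treated samples may end up on the bottom while their controls stay afloat, and the two then differ in more than treatment.

My treatment is virus. An Sf9 cell that gains 25% in diameter descends about 1.6 times as fast, and 900 rpm won't keep infected cells up in these wells. I'd hope for a smooth rise to a plateau, but should expect poor agreement among infected replicates, perhaps with depressed output. I can't say by how much. Meanwhile, the mock wells would look excellent, and the students would blame their pipetting or decide that extra virus is harmful.

So I won't use the stored speed. The established figure for this plate and orbit is about 1,200 rpm, and I'll set that for every well, and for any plate in which I amplify the class's virus. My instinct to treat infected cells gently points the wrong way here.

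At rehearsal, I'll wait for visible swelling, stop the shaker, and immediately sample the upper liquid. Then I'll resuspend and sample again. If the counts agree and GFP output is comparable with a flask culture, I'll use that curve for the handout.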